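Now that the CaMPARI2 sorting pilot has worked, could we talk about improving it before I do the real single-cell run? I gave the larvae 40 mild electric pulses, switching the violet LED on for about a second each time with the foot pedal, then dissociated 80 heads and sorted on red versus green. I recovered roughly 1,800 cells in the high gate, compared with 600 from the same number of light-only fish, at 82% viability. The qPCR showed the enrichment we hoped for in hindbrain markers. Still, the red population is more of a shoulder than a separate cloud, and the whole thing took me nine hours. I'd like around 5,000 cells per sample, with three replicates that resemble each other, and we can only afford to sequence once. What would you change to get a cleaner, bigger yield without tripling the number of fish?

I'd work on cell recovery for yield and light timing for purity. You get about 23 high-gate cells per head, roughly a third of them background, so widening the gate won't help. Doubling recovery from 120 heads would give about 5,400.

1. Replace the pedal with a shared trigger for the stimulator and LED. This makes replicates more alike and lets you find the best window. Try a 250 ms flash starting 500 to 750 ms after each shock. Short flashes collect less background, and conversion can peak well after the movement ends, probably because calcium and the sensor both lag. That delay doesn't hold everywhere, so compare onsets of 250, 500, 750 and 1,000 ms with your current 1 s flash, imaging about ten intact fish each against light-only controls. Then try 20, 40 and 60 pulses, or up to about 100 with short flashes if the fish tolerate it, choosing on contrast and enough red to sort.
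2. Reduce background by resting fish in the chamber for 30 to 60 minutes. Use a shallow, evenly lit layer between parallel electrodes, and space pulses about 45 s apart to limit habituation.
3. Count cells after digestion, filtering and washing to find the losses. Tissue left on the strainer suggests incomplete digestion, while falling viability suggests rough handling. Use BSA-coated tubes, DNase and as few spins as possible, around 300 g for 5 minutes.
4. Shorten the time from conversion to capture. Get a second person dissecting, and remove the eyes if retina isn't of interest. Keep cells cold after digestion, and use actinomycin D or a cold-active protease to limit artificial immediate early gene expression.
5. Gate live singlets on a red-versus-green diagonal, using a far-red viability dye and the same light-only percentile each time. A shoulder is expected because activity is graded. Collect into a small, BSA-containing volume and aim for 90% viability.

Rehearse once at full scale, including a recount after sorting. Droplet capture typically recovers only half to two-thirds of loaded cells, so 5,000 sequenced cells means loading 8,000 to 10,000.

For the real run, use three independent clutches at the same age and time of day, each with a low-red comparison sample. If yield remains short, pool fixed sorts within each replicate using a zebrafish-compatible kit you've tested first. Check every library before committing to sequencing.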